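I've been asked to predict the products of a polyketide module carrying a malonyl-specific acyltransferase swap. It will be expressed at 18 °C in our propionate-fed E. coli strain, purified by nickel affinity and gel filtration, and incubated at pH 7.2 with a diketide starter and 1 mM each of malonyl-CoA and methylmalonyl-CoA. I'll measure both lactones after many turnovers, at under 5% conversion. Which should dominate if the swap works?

I'll be reading ability from output, which is risky whenever an ingredient might be running short, since a deprived system looks like an incapable one. Inside propionate-fed E. coli, scarce malonyl-CoA can leave a sound hybrid making mostly methyl product. There I would add MatC and MatB and feed malonate before judging it, because that can change the ratio over a hundredfold.

But that distortion needs the cell to set the supply. My host only manufactures the protein, and purification leaves its metabolite pools behind. Both extenders start equal, and neither is appreciably used up.

So a module that now prefers malonyl-CoA should give mainly desmethyl lactone. I'll use the usual strain, run the assay as written and report the molar ratio as the whole module's selectivity under these conditions.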